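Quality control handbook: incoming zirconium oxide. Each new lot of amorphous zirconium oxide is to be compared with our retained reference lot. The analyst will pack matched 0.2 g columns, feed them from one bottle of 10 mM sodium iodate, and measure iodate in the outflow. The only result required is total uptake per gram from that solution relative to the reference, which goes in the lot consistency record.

Pure concentrated iodate can mislead when used to predict capacity or recovery in a dilute, sulfate-bearing feed. This comparison predicts neither, so the usual test is right.

1. Load each column until effluent matches feed, so that all lots reach saturation.
2. Rinse each with 15 mL of deionized water to remove unbound iodate.
3. Subtract effluent and rinse iodate from the amount fed, then divide by sorbent mass. This properly includes iodate that would resist stripping, because total uptake is wanted.
4. Divide by the reference lot's value and record the ratio.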